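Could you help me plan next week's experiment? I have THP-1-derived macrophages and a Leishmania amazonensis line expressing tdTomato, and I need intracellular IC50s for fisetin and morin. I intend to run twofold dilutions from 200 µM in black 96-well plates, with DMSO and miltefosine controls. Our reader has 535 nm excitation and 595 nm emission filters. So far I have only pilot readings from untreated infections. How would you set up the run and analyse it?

Most people would wash the plate, subtract a blank and fit the red signal. But fisetin and morin are flavonol aglycones. Although they fluoresce mainly green, in macrophages they can add red background at tens of micromolar that survives both corrections. It looks like living parasites and can erase the dose response. Plan to get your IC50s by counting amastigotes.

1. Run an untreated time course to choose the endpoint. A 48-hour treatment is reasonable, but signal can fade after the second day of infection.
2. Infect and dose chamber slides alongside your plates, including both controls.
3. Fix the slides, stain with Giemsa or Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion.
4. Multiply the percentage of macrophages infected by the mean amastigotes per infected macrophage to get the infection index. Inhibition is 100 × (1 − treated index/vehicle index). Fit the IC50 by nonlinear regression.
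5. On the plates, read washed, uninfected macrophages treated at every concentration, since cell-free blanks miss retained compound. Flag any dose where their background exceeds vehicle variation, or where infected wells brighten as dose increases.
6. For unflagged doses only, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a fluorescence IC50 only if those doses bracket 50%. Otherwise, report their inhibition values beside the microscopy IC50.
7. Confirm that counts and fluorescence agree for miltefosine. This validates the reporter, though it cannot clear either flavonol.
8. Measure macrophage toxicity over the same exposure and report CC50/IC50. A ratio near or below 1 means the effect may reflect host damage.

Evidence on where interference starts is thin, so let step 5 set the limits for your cells and filters. Subtracting concentration-matched cell blanks might recover some higher doses, but trust that only after checking it against your slides.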